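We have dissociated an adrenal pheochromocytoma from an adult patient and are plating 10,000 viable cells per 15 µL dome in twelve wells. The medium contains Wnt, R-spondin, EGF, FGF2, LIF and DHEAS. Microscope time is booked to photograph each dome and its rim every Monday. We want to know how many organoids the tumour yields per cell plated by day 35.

A hasty count could report one giant organoid in a well whose real organoids all lie outside the photograph.

The error follows from two movements. Some cells leave the matrix and can produce organoids from about day 14. Others form an internal web that contracts into a dense cluster by about day 28. By day 35, the dome may therefore omit the product and display a lookalike.

It follows that each well needs a complete 4× scan, across the floor and through the dome, at plating and weekly. Using the original outline and a fixed size threshold, calculate:

Yield = (outside organoids + inside organoid-like structures)/10,000.

Report both terms separately, excluding plated aggregates and dense clusters. Because discarded organoids also lower the numerator, feed by hand from clear spots and inspect the removed medium. Harvest medium and floor rinses first, keep clusters apart, and rescan afterwards.

Day 35 is too early to declare failure. The pattern is thinly documented and the undercount unmeasured, so compare your own dome and whole-well counts.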